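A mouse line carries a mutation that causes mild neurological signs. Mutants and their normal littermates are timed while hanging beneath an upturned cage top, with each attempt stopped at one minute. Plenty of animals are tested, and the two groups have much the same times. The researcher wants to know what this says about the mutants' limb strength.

**What is the usual reading, and why is it unsafe?** Equal times are taken to mean equal strength, but weak mice can last by staying still, hooking their hind paws and wrapping their tails.

**Does high statistical power help?** No. It sharpens the estimate of hang time, which can be normal despite a large deficit.

**What should be done?** Score those behaviors on video, then hang each mouse from a 3 mm rod above padding. Record falls, hind paw lifting and travel, counting arrival at an end post as success.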